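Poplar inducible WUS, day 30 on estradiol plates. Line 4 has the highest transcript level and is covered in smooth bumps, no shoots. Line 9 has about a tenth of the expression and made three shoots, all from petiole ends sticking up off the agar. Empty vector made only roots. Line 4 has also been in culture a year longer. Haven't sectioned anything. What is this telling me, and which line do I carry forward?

Carry line 9 forward, and keep line 4 for one withdrawal test. My best bet is that WUS is starting regeneration, but continued exposure is blocking outgrowth. Your only shoots came from the weaker line, in the tissue furthest from the estradiol, although three shoots is thin evidence.

These are the explanations I'd consider, likeliest first.

1. Induction is too strong or too long. The bumps would then be stalled meristems or embryos, and some should make leaves once estradiol is removed.
2. Line 4 has lost competence during its extra year in culture, or has an unfavourable insertion. The bumps would then be nodular callus that stays that way. Restart from young leaves of a freshly rooted plant, or use a newer line.
3. The petiole ends are simply better placed. Poplar petioles regenerate well, and raised tissue is better aerated, so explant choice could matter as much as dose.

The quickest test is to move half the line 4 explants to estradiol-free medium now and leave half on. Leaves within three to four weeks, only after withdrawal, would point to excess induction. Hand-section a few bumps today as well. Layered surface domes of small, dense cells suggest meristems, while vacuolated cells around a woody core suggest callus nodules.

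Next, give fresh petioles from both lines your current dose or a tenth of it, for 3, 7 or 14 days or continuously. Use about 20 per treatment, with solvent and empty vector controls, and count explants with elongating shoots at six weeks. Lay them flat, with an extra line 9 set propped up to test position. You could also try a set on plain medium with an estradiol-soaked alginate bead on each. Inducing one patch may give fewer structures that develop further, though that is uncertain in poplar. If pulses still give only bumps, follow them with about 0.2 mg/L BAP, and drop line 4 if that fails.

The roots on the empty vector are normal for poplar without cytokinin. Meanwhile, root your three shoots without estradiol once they reach 1 to 2 cm, and check that they grow normally.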